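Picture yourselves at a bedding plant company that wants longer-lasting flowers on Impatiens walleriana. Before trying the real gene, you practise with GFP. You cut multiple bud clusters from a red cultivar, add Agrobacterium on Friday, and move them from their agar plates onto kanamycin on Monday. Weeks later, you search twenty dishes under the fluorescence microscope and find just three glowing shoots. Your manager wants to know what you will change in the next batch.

Extend the co-culture to six days. That is the change to write down. Friday to Monday is enough for many plants, but these clusters barely respond to it. Give them six or seven days and you can expect roughly three in ten to express GFP. We do not know why they take so long.

Now, won't the bacteria swamp them? On moist agar they may, which is why everyone learns to stop early. So take away the agar. Lay ten drained clusters on filter paper in a 100 mm dish, with just 40 microlitres or so of inoculation medium. That can keep Agrobacterium in check for ten days. Incubate in darkness at 24°C, watch for drying and overgrowth, and on Thursday transfer to multiplication medium containing 50 mg/L kanamycin and 250 mg/L carbenicillin.

This advice has little independent confirmation, and there is no established gain from going past six days. Check shorter and longer periods on your red cultivar, and verify integration before promising your manager stable plants.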